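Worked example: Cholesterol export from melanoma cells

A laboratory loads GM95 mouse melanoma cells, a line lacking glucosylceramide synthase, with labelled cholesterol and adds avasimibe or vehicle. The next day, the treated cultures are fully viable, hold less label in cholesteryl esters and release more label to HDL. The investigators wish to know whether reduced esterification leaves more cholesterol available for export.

Avasimibe data can reflect suppression of glucosylceramide synthase in addition to SOAT. Where cells possess that synthase, as activated T cells do, one measures ceramide and hexosylceramide and tests pactimibe against eliglustat before assigning a cause. GM95 cells have no synthase to suppress, so this route cannot explain the difference between treated and control cultures. The standard analysis is appropriate. Divide the label in the medium by the total in medium and cells, compare treatments across independent cultures, and report the increase as support for esterification limiting cholesterol export.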